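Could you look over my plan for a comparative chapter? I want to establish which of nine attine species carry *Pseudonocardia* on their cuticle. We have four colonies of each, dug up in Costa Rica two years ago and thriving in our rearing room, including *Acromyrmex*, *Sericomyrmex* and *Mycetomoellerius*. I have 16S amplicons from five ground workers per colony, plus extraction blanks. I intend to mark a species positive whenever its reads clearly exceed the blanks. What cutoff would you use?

No cutoff will make these samples show natural cuticular carriage. Captive attines can acquire Actinobacteria, including *Pseudonocardia*, that their wild counterparts lack. The bacteria really live on them, so high counts and clean blanks offer no protection. *Acromyrmex* keeps its native strains for years, but you cannot extend that to your other genera. Grinding also mixes in gut *Pseudonocardia*, which falls in the same 97% 16S cluster as the cuticular form.

The first two steps below matter most.

1. Collect several independent wild colonies per species and preserve workers at the nest. Take both newly emerged workers and foragers, because abundance changes with age.
2. Dissect the propleural plates and guts, and sequence them separately alongside blanks and a known field carrier. Skip culturing, which can magnify rare strains.
3. Keep separate columns for cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria. A white bloom does not identify a genus.
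4. Check any published records you add for time in captivity, tissue, detection method and number of colonies.
5. Enter present for consistently positive field cuticles and absent for adequately sampled negative ones. If captive ants contradict a field absence, report probable laboratory acquisition. Species with only captive or whole-ant data are unknown, which currently means all nine.
6. Weigh traces against your controls without demanding dominance, since Actinobacteria usually supply under a quarter of field reads. For n colonies, all negative, the 95% upper bound on prevalence is 1 − 0.05^(1/n), assuming reliable detection. Four negatives still allow about 53%.
7. See whether conflicts vanish under stricter evidence criteria. Rerun with rarefied and unrarefied counts, and with sporadic carriers coded each way.

Limit absences to the populations and body sites you examine. Acquisition rates are unknown, so resample the new colonies after rearing to see whether it happens in your room.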